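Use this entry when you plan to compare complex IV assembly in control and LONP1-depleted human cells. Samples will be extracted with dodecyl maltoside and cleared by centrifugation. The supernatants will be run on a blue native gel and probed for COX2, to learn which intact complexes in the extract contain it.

Sonication matters when a pellet is being read as aggregate, because it reduces pelleted COX2 from LONP1-depleted cells. This assay examines intact complexes and draws no conclusion from the pellet, so extract gently as usual.

1. Incubate in 1.5% dodecyl maltoside on ice for 30 minutes without sonicating, to preserve the complexes.
2. Clear at 20,000 × g for 20 minutes at 4°C, because particles cause streaking.
3. Load the supernatant without heat or SDS, which would separate the subunits, and compare the COX2-containing bands.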